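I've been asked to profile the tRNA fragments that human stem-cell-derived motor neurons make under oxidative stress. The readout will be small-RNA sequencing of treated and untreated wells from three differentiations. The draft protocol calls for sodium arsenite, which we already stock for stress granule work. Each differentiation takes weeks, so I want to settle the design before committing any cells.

The sequencer will list fragments whatever caused them, so the word "oxidative" rests entirely on my treatment and controls. That makes arsenite a worry. In U2OS cells, its tRNA halves are undiminished by N-acetylcysteine (NAC), and that cleavage likely doesn't depend on oxidation. Peroxide would be my natural fallback, but it makes hardly any halves in those cells. Menadione makes the most of the three, and NAC wipes them out.

I can't assume any of that for neurons, especially as different groups get different answers. So my best investment is a pilot blot before I make libraries.

First, I'll set aside wells for vehicle, 100 µM menadione, 500 µM arsenite and 1 mM peroxide, each for 2 hours with and without 5 mM NAC. These are U2OS conditions and may be too harsh, so I'll keep spare wells for gentler ones.

Second, I'll add menadione plus a non-thiol antioxidant, perhaps Trolox. NAC could be trapping menadione chemically, so rescue by NAC alone won't tell me that oxidation is responsible. Ascorbate is out, since it would generate peroxide with the menadione.

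Third, I'll measure viability in matching wells and inspect the neurites. I don't want to pay for a profile of RNA decaying in dead cells.

Fourth, I'll run a northern for 5′ tRNA-Gly-GCC halves. I'm looking for a distinct induced band, in living neurons, that disappears with NAC. If the neurons die or the agents behave differently, I'll change dose and duration and go with whichever stressor my own blots support.

If menadione passes, I'll sequence vehicle, NAC alone, menadione, and menadione plus NAC from each differentiation. The dataset gets described as oxidation-driven only if the second antioxidant blocks cleavage as well. For now, I'm ordering menadione and giving the next batch of neurons to the pilot.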